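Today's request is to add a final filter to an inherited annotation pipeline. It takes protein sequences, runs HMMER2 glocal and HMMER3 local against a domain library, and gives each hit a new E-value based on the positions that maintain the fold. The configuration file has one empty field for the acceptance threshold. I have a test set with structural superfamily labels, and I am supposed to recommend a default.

That field has to become two fields. If I tuned one value on pooled output, I would hide a difference between the programs: once rescored, HMMER3's reported mistakes generally sit at lower E-values than HMMER2's. I would have guessed otherwise, given the loop penalties that glocal alignments shed.

First I need sound labels. Each superfamily gets all of its matching models, or I will count correct hits as errors. Anything else it hits in the full library is a negative.

Then I'll keep two lists of negatives, one per program, ordered from smallest fold-critical E-value upward. If we tolerate 10% of reported negatives passing, each default is its own list's tenth percentile. I anticipate HMMER3's landing two or three powers of ten lower, though that expectation is too weakly established to hard-code. Untouched superfamilies will show whether the rates hold and how many true domains we lose.

The documentation should give passing counts as well as percentages, and require fresh calibration after changes to software, library, filters or reporting limits.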